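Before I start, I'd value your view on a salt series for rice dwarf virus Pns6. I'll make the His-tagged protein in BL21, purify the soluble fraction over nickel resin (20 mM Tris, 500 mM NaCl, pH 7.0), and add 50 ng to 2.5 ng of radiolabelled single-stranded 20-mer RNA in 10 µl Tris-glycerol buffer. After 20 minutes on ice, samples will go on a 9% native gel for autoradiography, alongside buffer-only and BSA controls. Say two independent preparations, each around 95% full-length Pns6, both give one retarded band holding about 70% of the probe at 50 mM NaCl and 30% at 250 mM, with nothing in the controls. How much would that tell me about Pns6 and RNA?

A gel shift works best with a soluble protein that forms a discrete complex, survives electrophoresis and is the only significant binder in the tube. Soluble Pns6 giving one retarded band would fit the first requirements, so I'll think about the last. E. coli RNA-binding proteins, notably Hfq, can come through nickel purification. They would recur in both preparations, and neither buffer nor BSA would expose them.

Could there be enough? I make 2.5 ng of a 20-mer roughly 0.38 pmol, so a 70% shift means about 0.27 pmol bound. At roughly 57 kDa, 50 ng of Pns6 supplies about 0.9 pmol, which is ample. All the impurities together weigh about 2.5 ng. Even if they were entirely Hfq, that would be only about 0.04 pmol of hexamer, several times too little even with two RNAs on each. A 10 kDa binder would have to make up essentially all the impurity and be fully active and occupied. Contaminants can readily shift a trace probe, but with this much RNA I find that explanation unlikely.

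I also wonder whether the salt is what the label says. Each microlitre of purification buffer adds 50 mM NaCl to the reaction, so I would count that in the totals and keep it constant. Conditions also change as complexes enter the gel, which makes the fractions approximate measures of binding in the tube. Neither effect is likely to manufacture a reproducible fall from 70% to 30%.

I would read the result as good evidence that Pns6 binds this single-stranded RNA directly in vitro, and that salt weakens the interaction, consistent with a substantial electrostatic contribution and with some binding persisting at 250 mM. It would not establish sequence specificity, preference over double-stranded RNA or DNA, a precise affinity or a role in infection. I would run the series as planned, then use protein titrations and unlabelled competitors to address affinity and specificity.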